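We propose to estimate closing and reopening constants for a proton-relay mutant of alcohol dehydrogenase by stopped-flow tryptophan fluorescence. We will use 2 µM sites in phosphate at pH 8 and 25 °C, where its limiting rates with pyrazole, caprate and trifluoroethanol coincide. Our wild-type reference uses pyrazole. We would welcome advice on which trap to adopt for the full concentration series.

Reviewer's comment: Timing a motion through a subsequent reaction is risky when the perturbation might also hinder that reaction. Cell biologists face something similar when forcing lipid into lysosomes weakens their acidity, so that acid-sensitive reporters probably undercount delivery. In a relay mutant, proton loss after trap binding can become rate-limiting, and because it is first-order, saturating the trap leaves closure looking too slow.

That error requires the trap's own chemistry to set the pace, in which case chemically different traps should disagree. Yours agree under the intended conditions, although one forms an adduct, one only deprotonates and one is already ionised. This is the behaviour expected of a shared step before trapping. Use pyrazole, as for wild type, vary both it and NAD⁺, and fit the fluorescence curves globally.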